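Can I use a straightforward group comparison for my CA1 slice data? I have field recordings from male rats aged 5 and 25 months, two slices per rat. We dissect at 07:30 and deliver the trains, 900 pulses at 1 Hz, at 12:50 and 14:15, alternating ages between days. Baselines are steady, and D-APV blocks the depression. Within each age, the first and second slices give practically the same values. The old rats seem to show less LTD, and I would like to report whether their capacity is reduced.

Yes, the ordinary comparison is appropriate here.

The case that calls for caution is one where trains are delivered within about five hours of dissection. LTD induced at 1 Hz can take hours after slicing to develop fully, and aged slices get there later. Groups with identical rest periods can then differ simply because the older tissue is still catching up.

Your trains fall 5 hours 20 minutes and 6 hours 45 minutes after dissection. Both ages have the same late slots, and neither gains LTD from the first slot to the second. You are already comparing them on the plateau, so there is no reason to reschedule or repeat the recordings. Proceed as follows.

1. Apply your usual quality criteria to every recording, ideally without knowing the animal's age.
2. Average the field EPSP slope over the last 10 minutes of baseline, and again over 30–40 minutes after the train.
3. Calculate percentage LTD for each slice as 100 × (1 − post-train slope / baseline slope).
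4. Average the two slices from each rat, since slices from one animal are not independent. A mixed model with slices nested within rats also works.
5. Compare the ages, for example with Welch's t-test on the animal means. Give the difference and its confidence interval, and plot every rat.
6. In the methods, state the interval from dissection to train, the bath composition and the temperature. Include the D-APV result as evidence that the depression depends on NMDA receptors.

If the interval supports a reduction, report that slices from the old rats have a lower capacity for this form of LTD under your conditions. If it comfortably spans zero, say that the data do not establish a difference. As with any slice experiment, keep the conclusion to the preparation and induction protocol you tested.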